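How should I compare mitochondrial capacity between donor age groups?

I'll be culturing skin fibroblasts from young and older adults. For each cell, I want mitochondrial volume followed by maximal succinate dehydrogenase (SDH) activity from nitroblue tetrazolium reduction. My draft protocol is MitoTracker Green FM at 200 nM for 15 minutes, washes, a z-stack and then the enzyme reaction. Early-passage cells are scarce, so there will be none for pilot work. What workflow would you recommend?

Use matrix-targeted GFP in place of the dye, for every donor. Your loading conditions can reduce maximal SDH activity in cultured human cells, even with plenty of washing and an artificial electron carrier in the assay. Whether fibroblasts are affected is unsettled, but without a pilot, GFP is the precaution to take. Separate stained and unstained dishes would give only averages, and you want both values per cell.

1. Incubate with CellLight Mitochondria-GFP in growth medium (manufacturer's dose, 37 °C, 24 hours). Wash using PBS and withdraw serum for 48 hours. Allow for a sizeable share of unlabelled cells.
2. Pick cells with even fluorescence and acquire confocal slices of 0.5 µm. Deconvolve, threshold and take the ratio of mitochondrial to whole-cell volume. This is volume density.
3. Start the reaction with succinate (80 mM), nitroblue tetrazolium (1.5 mM), methoxyphenazine methosulphate (1 mM), azide (0.75 mM) and EDTA (5 mM) in phosphate buffer (0.1 M, pH 7.4, 22 °C). Cells permeabilised with 25 µg/mL saponin for about one minute need 10 mM succinate. Run a no-succinate control too.
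4. Log calibrated transmitted-light optical density (OD) at 570 nm every 15 seconds, with nuclei excluded. Fit only the linear part, typically around the first eight minutes.
5. Compute (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length) for the rate in M/min. Enter optical slice thickness in centimetres as the nominal path, and never vary it between samples. Rate divided by volume density is activity per mitochondrial volume.

Don't rescue a poorly labelled donor with MitoTracker Red. GFP can give higher volume densities than that dye, so a change of label could look like an effect of age. Stay with GFP, summarise the cells from each donor, and compare those donor values between your young and older groups.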